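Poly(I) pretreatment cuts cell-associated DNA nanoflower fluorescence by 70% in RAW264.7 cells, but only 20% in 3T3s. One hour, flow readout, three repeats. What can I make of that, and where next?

That suggests scavenger receptors account for much of the association in RAW264.7 cells, with SR-A1 the leading candidate, and contribute little in 3T3s. However, poly(I) blocks several receptors, flow counts surface binding too, and 20% may be within your scatter.

I'd go in this order:

- Compare absolute, background-subtracted signals, since similar residuals would suggest a shared route plus an extra macrophage one.
- Titrate poly(I) alongside poly(C), which should not compete, and fucoidan, which should. Labelled acetylated LDL is a good positive control.
- Compare 4°C with 37°C, with and without poly(I), and check by confocal to separate binding from entry. Expect both to fall. If they fall by similar proportions, lost attachment alone could explain the drop.
- Knock down Msr1 or use the blocking antibody 2F8 with an isotype control to test SR-A1.

Also check that poly(I) doesn't disrupt or dim the nanoflowers without cells.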